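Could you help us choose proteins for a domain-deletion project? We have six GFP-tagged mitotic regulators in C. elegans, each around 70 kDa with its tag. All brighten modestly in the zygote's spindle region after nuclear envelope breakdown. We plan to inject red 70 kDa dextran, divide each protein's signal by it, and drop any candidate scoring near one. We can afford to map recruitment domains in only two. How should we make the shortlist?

Replace the reference before dropping anything. Dextran itself gathers in the spindle region after breakdown, so a score of one could mean that your protein and the dextran are both enriched. A candidate concentrated 1.5-fold would look passive against a tracer concentrated equally, and you could discard all six. Ordering another size is unlikely to help, since different sizes build up at nearly the same time.

Start instead with nonreactive, rhodamine-labeled polyethylene glycol (PEG), a polymer that does not show this buildup. Try 20–40 kDa, inject the gonads, and allow at least three hours before imaging.

Qualify it on its own first, because the evidence for PEG is narrow and that size is an estimate. It should stay out of intact pronuclei, then reach roughly cytoplasmic brightness in the spindle region. Free GFP in separate embryos provides a check on the final level. If PEG climbs clearly above the cytoplasm, try another dye or polymer.

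Next, film each strain with the accepted tracer, beginning before pronuclear growth. Align the movies on tracer entry and mask the centrosomes. For each color, divide mean spindle intensity by the early whole-embryo mean to get N. Plot both curves and, once PEG has leveled off, compute E = N_protein/N_PEG. This correction is logical but not formally validated, so keep N beside E and investigate the tracer if they differ much.

Shortlist the two candidates whose E exceeds one most strongly and consistently across embryos. Score their deletion constructs the same way, looking for E to fall toward one.

Finally, keep your dextran for a separate comparison. It shows that a molecule can accumulate nonspecifically, so even a convincing E does not guarantee that you will find a specific binding domain.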